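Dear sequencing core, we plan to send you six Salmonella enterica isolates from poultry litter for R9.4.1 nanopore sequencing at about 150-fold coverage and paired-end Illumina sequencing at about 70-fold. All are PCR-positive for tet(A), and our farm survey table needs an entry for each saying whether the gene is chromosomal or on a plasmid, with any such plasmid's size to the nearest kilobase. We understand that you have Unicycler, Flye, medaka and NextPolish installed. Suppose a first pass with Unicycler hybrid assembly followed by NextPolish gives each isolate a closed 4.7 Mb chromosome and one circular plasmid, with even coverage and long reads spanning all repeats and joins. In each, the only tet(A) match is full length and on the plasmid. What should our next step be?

The survey table needs a location for tet(A) and a plasmid size to the nearest kilobase. Each isolate has a closed 4.7 Mb chromosome, which is appropriate for Salmonella, and one circular plasmid carrying the only match, at full length.

R9.4.1 reads bring systematic errors at homopolymers and some methylated sites. These mostly affect single bases or short runs, and 70-fold Illumina coverage should correct nearly all of them. NextPolish can itself introduce small changes where short reads map ambiguously between repeats. Neither process should move a gene between replicons or alter a plasmid's length by anything approaching a kilobase.

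Nanopore library preparation can underrepresent small plasmids, because cleanup removes short molecules and intact circles lack ends for ligation. However, Unicycler starts from the Illumina graph, so a small plasmid carrying another tet(A) copy should leave an extra contig, an unresolved branch or excess depth over the gene. The closed assemblies and even coverage argue against that.

Unicycler's bridging also makes choices at repeats, which matters because tet(A) often lies in a transposon near insertion sequences. A wrong bridge could misplace the gene or collapse a duplication. Here, long reads span every repeat and join, directly supporting both its location and the length of the circle. Unicycler also removes terminal overlaps during circularization, so duplicated ends should not inflate the size.

Growing the isolates for extraction can cause plasmid loss, but all six retain the gene detected by PCR. The PCR primers could conceivably amplify a related determinant, yet the full-length matches independently support its identity. Running Flye and medaka would mostly revisit a structure that the reads already resolve, and further base correction would be very unlikely to change an entry.

The next step is to complete the table from the existing assemblies. Record tet(A) as plasmid-borne in all six isolates, give each plasmid's length rounded to the nearest kilobase, and state the method as Unicycler hybrid assembly followed by NextPolish. I am highly confident in those entries, and no further sequencing or assembly is needed for this purpose.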